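Read hastily, an extra moult in a hormone-deficient fly larva fed cholesterol says that cholesterol was what it lacked. But a broadly weakened pathway can manage one moult, probably on leftover enzyme activity, and then stall. Comparing later stages with larvae fed the hormone itself exposes the shortfall.

What I take from this is that passing an easy test says little about a harder one, so the easy test exaggerates health.

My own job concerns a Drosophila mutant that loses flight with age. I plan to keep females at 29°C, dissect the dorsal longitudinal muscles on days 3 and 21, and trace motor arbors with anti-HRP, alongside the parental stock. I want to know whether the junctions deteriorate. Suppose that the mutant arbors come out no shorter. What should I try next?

Keeping membrane is my easy test, like that single moult, and keeping synapses is the harder one. HRP stains a branch either way, so I could wrongly clear the junction and go hunting in the muscle. The match is imperfect, though. The larvae need following to a later stage, whereas I need a different stain at the same ages.

Nor would the analogy tell me that failing arbors often lengthen, with the direction depending on background and perturbation. That is simply known of these junctions. Loss of synaptic proteins is much more consistent.

I will therefore co-stain for HRP, Synapsin and dPak, leaving the primaries on for 48 hours at 4°C. I will identify boutons by HRP alone, then calculate the percentage positive for each marker, using thresholds from young controls. A steeper fall than in the parental stock would support a maintenance defect, however long the arbors are.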